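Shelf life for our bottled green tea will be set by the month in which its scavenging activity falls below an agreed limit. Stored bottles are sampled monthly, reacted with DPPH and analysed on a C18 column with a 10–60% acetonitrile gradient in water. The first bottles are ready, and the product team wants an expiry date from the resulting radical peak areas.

1. Begin with tea-free DPPH injections spanning 0.5–3 mM on this method. Water-rich gradients destroy radical, so dilute reagent can give no peak, or overstate activity and hence shelf life.
2. Divide each 517 nm radical area by the 330 nm reduced-form area. Once this ratio steadies, within the detector's linear range, losses no longer dominate.
3. Fix the concentration for every month inside that steady region, so results stay comparable. Treat 2.5 mM as a lightly tested starting point.
4. Repeat the series after changing column, gradient or injection volume, because the threshold can move.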